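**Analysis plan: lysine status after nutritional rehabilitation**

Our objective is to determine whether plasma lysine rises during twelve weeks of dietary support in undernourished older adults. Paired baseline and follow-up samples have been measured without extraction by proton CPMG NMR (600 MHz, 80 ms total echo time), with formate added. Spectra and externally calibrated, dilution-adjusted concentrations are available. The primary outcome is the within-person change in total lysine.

Concentrations will be corrected before changes are calculated. Protein binding can hide up to half of lysine's CPMG signal, and albumin may rise during recovery, so pairing will not necessarily cancel the loss. Fast-exchange binding broadens the remaining signal, allowing a separate correction for every sample.

1. We will deconvolve one lysine line and formate in each spectrum, recording half-height widths in Hz.
2. We will measure both in well-shimmed protein-free standards matched for buffer, temperature and apodization.
3. Binding broadening, B, will equal lysine's sample-minus-standard width difference, less the same difference for formate, which tracks shimming alone.
4. Total lysine will be estimated as visible lysine × (0.9984 + 0.567 × B), an empirical relation for these settings. No further T₂ adjustment will be applied.

Clearly negative B values will prompt review, and unresolvable lines will be excluded. Accuracy will be checked against methanol extracts of comparable plasma, with agreement expected to about a tenth. The paired analysis will then use these linewidth-corrected estimates.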